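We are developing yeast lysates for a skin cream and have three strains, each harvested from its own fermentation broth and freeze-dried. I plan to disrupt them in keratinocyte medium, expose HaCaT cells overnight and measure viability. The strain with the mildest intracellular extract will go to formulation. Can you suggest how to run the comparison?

You could reject a good strain because of the broth dried onto it. With dried microalgae, washable material can account for much of the apparent toxicity. Whether your yeasts behave similarly is uncertain, but different broths make it worth checking, and dissolved residues cannot be spun out after lysis.

1. Wash first. Gently disperse each powder at 10% w/v in isotonic medium, sediment at the lowest workable speed and repeat, retaining both washes.
2. Replace the lost volume, bead-beat at 4°C and verify rupture microscopically. Remove coarse debris with a gentle spin.
3. Compare washed and unwashed lysates overnight at tenfold intervals between 1% and 0.0001%, based on starting powder weight. Narrow the intervals near each limit.
4. Put equivalent amounts of the washes on cells. If the final one is harmful, wash further.
5. Compare protein in washes and lysates. Dried yeast can leak on rehydration, so mildness might reflect lost contents, including soluble ingredients you want.

Choose among the washed lysates that retain their contents, and start follow-up assays at half the tolerated concentration.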